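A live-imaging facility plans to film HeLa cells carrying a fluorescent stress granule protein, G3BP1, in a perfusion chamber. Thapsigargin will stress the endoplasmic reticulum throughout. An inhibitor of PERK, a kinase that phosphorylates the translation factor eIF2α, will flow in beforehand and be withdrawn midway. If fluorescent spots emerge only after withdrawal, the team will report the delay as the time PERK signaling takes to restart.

**1. What does the movie leave unmeasured?**

It omits eIF2α phosphorylation, which granules do not always follow. In rat kidney NRK-52E cells, the PKR inhibitor C16 at 5 μM prevents granules despite undiminished phosphorylation and relocates nuclear HuR and TIA-1 to the cytoplasm. That finding doesn't automatically extend to a PERK inhibitor in HeLa cells, but a comparable effect would mean the team was timing recovery from something else.

**2. What should accompany the filming?**

Run vehicle, inhibitor, thapsigargin and both compounds under the chamber's doses and schedule. Measure phosphorylation in each, including after withdrawal. Fix matching samples, score granules with endogenous YB-1, and divide HuR's mean nuclear signal by its mean cytoplasmic signal. A smaller quotient than in the equivalent inhibitor-free sample reveals relocation.

**3. When can the team name PERK?**

Washout alone never identifies a target. If the drug removes spots while phosphorylation stays high, they should abandon the signaling interpretation, irrespective of HuR. If it suppresses both, they should deplete PERK genetically and name the kinase once that result agrees.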